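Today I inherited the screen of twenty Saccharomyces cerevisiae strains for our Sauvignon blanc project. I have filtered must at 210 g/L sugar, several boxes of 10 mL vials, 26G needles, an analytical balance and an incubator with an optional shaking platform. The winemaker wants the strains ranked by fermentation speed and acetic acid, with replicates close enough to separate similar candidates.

The natural first move is to shake everything for uniformity, but that widens replicate scatter here, probably through oxygen. I'll use 5 mL, motionless, at 24 °C.

Shaking that amount would probably understate acetic acid. Economising with 3 mL shaken would overshoot wine levels badly for both acetic acid and acetaldehyde, and comparing mean CO2 curves against larger shaken vessels wouldn't expose it.

Results elsewhere are inconsistent, so I'll first try four strains in six replicates, still and shaken, and compare within-strain coefficients of variation for kinetics and metabolites.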